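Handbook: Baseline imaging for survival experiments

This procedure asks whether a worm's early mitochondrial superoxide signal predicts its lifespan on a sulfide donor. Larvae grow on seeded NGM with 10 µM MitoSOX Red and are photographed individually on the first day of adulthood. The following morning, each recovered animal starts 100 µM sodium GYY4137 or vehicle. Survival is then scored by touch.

1. Stain as usual. GYY4137 can quench MitoSOX when both occupy one plate, but here all images exist before dosing begins, so no compatibility test is needed.
2. Allow an hour of feeding without dye, because gut fluorescence can obscure the measurement.
3. Record terminal bulb intensity at constant settings, so that animals are comparable.
4. Assign treatments randomly and house worms singly, so that each lifespan stays linked to its image.
5. Analyze the background-subtracted baselines as recorded, since a later treatment cannot have dimmed them.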